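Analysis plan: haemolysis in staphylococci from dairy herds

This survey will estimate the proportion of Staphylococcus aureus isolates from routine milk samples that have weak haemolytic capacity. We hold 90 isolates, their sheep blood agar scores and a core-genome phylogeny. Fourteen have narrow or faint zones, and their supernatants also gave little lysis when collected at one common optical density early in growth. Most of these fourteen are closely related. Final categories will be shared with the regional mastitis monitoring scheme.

The fourteen candidates will remain unresolved until tested in denser culture. Strains can differ in when their activity appears, so matching density once does not establish capacity. In Brachyspira hyodysenteriae, an isolate can be weak on agar and in early broth yet equal a strong reference later. Whether this affects our isolates must be checked directly.

1. We will use pilot growth curves to select an early and a later harvest. The Brachyspira working values, OD600 0.25 and 0.55, will not be assumed to transfer.

2. At both densities, we will collect supernatants from independent cultures of each candidate, a strong reference and a known weak control. Candidates outside the main weak cluster will go first, alongside one cluster member.

3. Supernatants will be tested on washed sheep erythrocytes with sterile broth and detergent controls. Absorbances will be converted to percentage lysis as 100 × (sample − broth)/(detergent − broth). Where lysis saturates, candidate and reference will be diluted equally and read again.

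4. Each candidate will be compared with the reference separately at each density, with correction for multiple comparisons. Differences will be weighed against the spread of the controls.

5. Only candidates clearly below the reference at both harvests will count as weak. Those that catch up will count as strong in capacity and carry a density-dependent flag. If activity is still rising, we will add a later harvest. Candidates with only early readings will stay unresolved.

6. Labels will be checked against the phylogeny, but changed only on phenotypic evidence, because weakness could have arisen more than once.

We will report the weak proportion with and without flagged isolates, and list unresolved isolates separately. These categories describe lysis of sheep cells and do not establish whether an isolate causes mastitis.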